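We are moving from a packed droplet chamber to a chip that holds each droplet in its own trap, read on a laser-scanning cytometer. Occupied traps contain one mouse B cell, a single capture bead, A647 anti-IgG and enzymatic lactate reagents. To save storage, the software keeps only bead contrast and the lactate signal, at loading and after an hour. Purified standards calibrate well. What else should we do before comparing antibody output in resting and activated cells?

Most people would convert the change in bead contrast straight to IgG, trusting the standards. But standards contain no cells. In the presence of lactate reagents, live B cells can destroy A647 fluorescence across their droplets, and trapping the droplets does nothing to separate those ingredients. Anywhere from a tenth to over half may be affected, while contrast can look plausible because bead and background dim together.

Change the export to retain whole-droplet A647 intensity, and scan about every ten minutes throughout the hour. Then prepare four loadings, including your most activated cells. The first two matter most.

1. Load cells, beads and probe without lactate reagents, for reference fading and secretion distributions.
2. Load the same cells with everything, using neighboring empty droplets to gauge laser bleaching.
3. Repeat the full mixture with about 10 mM N-acetylcysteine, given for 30 minutes beforehand and included in the droplets. This is only diagnostic, since the scavenger may alter both cells and lactate chemistry.
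4. Load the full mixture with added lactate and no cells, to test the enzyme reaction alone.

Before computing secretion, score every occupied droplet:

Loss (%) = 100 × (first intensity − lowest subsequent intensity) / first intensity.

Set your cutoff at the median plus three standard deviations of occupied droplets from the first loading. Inspect those above it for tracking or stitching faults, and check that the scavenger brings their frequency back to baseline.

Report the flagged fraction for resting and activated cells separately, entering their IgG as unmeasurable rather than zero. Simply deleting them favors low lactate producers and possibly stronger secretors. Estimate that bias by comparing secretor frequency and rates in unflagged cells against the first loading. If fading is common, base your antibody comparison on that loading. Should you switch dyes, repeat the live-cell qualification.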